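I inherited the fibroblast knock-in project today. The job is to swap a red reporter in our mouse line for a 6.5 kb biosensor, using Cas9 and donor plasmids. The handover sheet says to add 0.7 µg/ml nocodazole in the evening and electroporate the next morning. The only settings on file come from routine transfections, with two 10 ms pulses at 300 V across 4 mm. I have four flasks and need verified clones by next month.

Those settings were worked out on cycling cells. After a night of arrest, mine will be much more sensitive, and I could lose most of them at 300 V.

If I pretreat, I will dose at 6 pm, harvest at 9 am, and expect to use about 250 V. First I will try 225, 250 and 300 V. Survival will be the next-day live count divided by that of equally seeded, arrested, unpulsed cells. The setting with the most live transfected cells wins.

Is the arrest even worth it? It adds little knock-in, while dosing in the cuvette might give around four times the apparent rate. I will give untreated cells 7 µl of 2.5 mg/ml nocodazole in 250 µl total, making 70 µg/ml, and pulse at 300 V. They go into drug-free medium, changed 15–18 hours later.

That idea rests on one reporter line, and others have had mixed results, so I need a matched DMSO cuvette. Around day ten, I will score fluorescence and sequence both junctions.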